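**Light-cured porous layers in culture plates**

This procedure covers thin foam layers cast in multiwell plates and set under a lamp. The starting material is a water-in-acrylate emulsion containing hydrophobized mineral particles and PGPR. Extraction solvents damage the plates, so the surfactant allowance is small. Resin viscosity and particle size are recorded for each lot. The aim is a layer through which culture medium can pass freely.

1. Disperse the particles and photoinitiator in monomer, starting at 8.5 wt% particles. Leave out the PGPR, because including it now can stop a stable emulsion from forming.
2. Blend PGPR, at 2.5 wt% of monomer, with an equal weight of reserved monomer so that it spreads readily.
3. Prepare three aliquots of 1% w/v calcium chloride, together about 68% of the emulsion volume. Salt slows droplet coarsening.
4. Incorporate two aliquots in turn by shaking for 25 seconds at a time. Centrifugal mixers can fail with particle-stabilized emulsions.
5. **Add the PGPR blend before the third aliquot.** This is the decisive step. The incoming water is thought to provide uncovered interface, whereas a low dose added afterward can leave the pores closed.
6. Shake in the third aliquot, dispense and illuminate.
7. Examine a broken layer by electron microscopy, because a uniform emulsion may still cure without windows.
8. Validate each new resin against first-step and last-step addition of the same dose. Support for this order comes from one redox-cured system, and findings elsewhere are inconsistent.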